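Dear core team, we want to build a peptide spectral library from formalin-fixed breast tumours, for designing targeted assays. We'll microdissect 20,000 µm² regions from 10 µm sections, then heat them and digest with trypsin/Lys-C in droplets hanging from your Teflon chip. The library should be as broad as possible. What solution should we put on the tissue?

The unusual thing about this setup is that the sample has so little contact with its container. Ingredients normally added to stop material sticking may then have no useful work to do, while remaining able to interfere.

Most low-input protocols would have you add dodecyl maltoside (DDM). On this chip it can lower both peptide and protein identifications, increasingly so at higher doses, though no one has established why. Your library could then lack perfectly good assay candidates.

Please begin without detergent, covering each region with 13 µL of 25 mM triethylammonium bicarbonate in water. Don't assume that a trace of DDM is a safe compromise, since even 0.02% can reduce the total. Other groups report mixed outcomes, so first send us five matched regions in plain buffer and five with 0.02% DDM. We'll search them separately and check which gives more peptides before building the library.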